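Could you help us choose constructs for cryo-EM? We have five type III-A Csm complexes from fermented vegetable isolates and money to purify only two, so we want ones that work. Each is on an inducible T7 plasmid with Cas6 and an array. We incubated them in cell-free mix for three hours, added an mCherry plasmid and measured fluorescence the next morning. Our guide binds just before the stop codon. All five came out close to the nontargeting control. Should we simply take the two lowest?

Please hold off on purification, because that ranking may be mostly noise. Your three-hour incubation is the first thing to remove. It suits type I-E Cascade, where it deepens repression, but it can make functional Csm look inert. The reason is unknown.

1. Repeat the screen with nothing added late. Combine the mix with 1 nM effector plasmid, 0.5 nM mCherry plasmid, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG at time zero.
2. Meanwhile, build several guides complementary to the start of the mCherry transcript, and test them on that same schedule. A good complex may show no repression at your present site. Reject sites whose flanks pair with the crRNA's repeat-derived tag, as this blocks Cas10 activation. These preferences have only slight support, so do not rely on a single guide.
3. Give each complex a nontargeting control and a template-strand control, and include mix alone as a blank.
4. Dispense two 5 µL wells per 12 µL reaction. Start the reader immediately and record for 16 hours at 29°C.
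5. Express each endpoint as (targeting − blank)/(nontargeting − blank), and use Welch's t-test across three independent experiments. A template-strand value near one supports RNA specificity.
6. Regard any remaining negatives as inconclusive. Try additional early sites, and consider expressing a mature crRNA to bypass Cas6, although it is not known to help.

Spend your budget on two complexes that repress reproducibly. Bear in mind that repression does not separate RNA cleavage from Cas10 DNA cleavage or prove activity in the original isolates.

Simultaneous addition is a starting default drawn from limited experience, and shorter incubations, replenished mix or distant systems may behave differently. If you want to bring back a preincubation, first compare both schedules with a guide that works, normalizing each to its own nontargeting reaction.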